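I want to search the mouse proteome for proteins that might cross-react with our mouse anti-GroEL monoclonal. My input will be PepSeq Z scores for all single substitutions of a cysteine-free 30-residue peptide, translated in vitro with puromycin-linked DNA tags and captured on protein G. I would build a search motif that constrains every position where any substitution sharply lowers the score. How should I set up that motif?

Your scores come from counting recovered DNA tags, so they reflect probe quality, presentation and recovery as well as binding. In this assay, an introduced cysteine can lower enrichment even outside the epitope, and other flanking changes can shift scores in either direction. Your rule could therefore constrain irrelevant positions and miss real cross-reactive proteins. Check the flanking cysteine variants against serine, alanine and wild type, and omit cysteine scores from the motif if they are consistently shifted. Constrain only positions supported by several different substitutions, never by cysteine alone.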